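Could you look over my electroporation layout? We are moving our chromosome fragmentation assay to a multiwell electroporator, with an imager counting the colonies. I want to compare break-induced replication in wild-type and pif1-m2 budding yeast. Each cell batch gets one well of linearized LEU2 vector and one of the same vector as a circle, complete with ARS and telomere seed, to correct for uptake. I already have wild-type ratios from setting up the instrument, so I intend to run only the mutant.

Change the uptake wells to a LEU2 CEN/ARS plasmid lacking telomeric repeats. Seed-bearing circles can fail to transform pif1-m2 even though nothing needs repairing, and electroporation is unlikely to help if the trouble comes after entry. This is known from just one vector, so try both circles first.

Give each batch equal amounts of linear vector and new control, correct counts for the fraction plated, and divide linear by control. Rerun wild type too. A better-transforming control lowers every ratio, so your setup values cannot serve as the baseline.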